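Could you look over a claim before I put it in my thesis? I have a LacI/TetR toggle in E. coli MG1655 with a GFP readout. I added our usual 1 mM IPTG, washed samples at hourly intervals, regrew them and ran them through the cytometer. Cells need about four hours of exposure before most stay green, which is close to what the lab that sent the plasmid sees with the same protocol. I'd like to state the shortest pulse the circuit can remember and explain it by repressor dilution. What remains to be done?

Calling four hours the circuit's minimum could overstate it severalfold and blame dilution for a delay caused by your dose. IPTG at 1 mM can sustain induction yet be too weak for a short pulse. Five times more can sometimes bring hours down to roughly half an hour, probably by inactivating LacI sooner and more fully. The other lab used your concentration, so their agreement cannot settle this. The size of the effect is poorly established across circuits, so measure yours.

1. Test 1, 2.5, 5 and 10 mM, each for 15, 30, 60 and 240 minutes, and monitor growth.
2. Wash twice and allow several doublings without IPTG. A parallel construct missing the feedback repressor should finish off.
3. Gate on uninduced cells, since switched cells may be dimmer than continuously induced ones.
4. Find the earliest time giving a green majority at each dose. Go higher until the benefit ends or growth suffers, then sample more finely.

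In the thesis, give time, concentration, percentage on and hours since washout together. Until then, write "four hours at 1 mM; higher doses may record much shorter pulses."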